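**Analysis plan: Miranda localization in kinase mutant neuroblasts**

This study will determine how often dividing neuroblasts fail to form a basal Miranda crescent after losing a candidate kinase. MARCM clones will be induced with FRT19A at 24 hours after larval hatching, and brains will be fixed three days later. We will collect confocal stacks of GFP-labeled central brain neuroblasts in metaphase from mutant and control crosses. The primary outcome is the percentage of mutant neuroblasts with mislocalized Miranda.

GFP alone will not qualify a clone as mutant, because these neuroblasts can heritably silence tub-GAL80 while staying heterozygous, which lowers apparent penetrance. The GAL80 arm will carry a GAL4-independent RFP distal to the FRT. A scorer blind to Miranda will identify RFP-negative clones, and only these will enter the primary outcome. We will report how many fail verification. Background will be estimated as neuroblast clones per lobe in matched siblings without heat shock, counting empty lobes, divided by the induced rate. A normal crescent will never justify exclusion.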